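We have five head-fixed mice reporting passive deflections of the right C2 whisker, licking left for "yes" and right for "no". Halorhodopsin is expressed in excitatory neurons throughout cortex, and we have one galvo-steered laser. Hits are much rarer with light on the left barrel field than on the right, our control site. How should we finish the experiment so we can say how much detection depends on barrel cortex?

Your priority is adding simultaneous silencing of both barrel fields. Left silencing can favor "no" and right silencing "yes", even with the whisker still, so your control may be widening the gap. The sensory loss could be far smaller.

Locate both C2 columns. Interleave left, right, bilateral, off-brain light and laser-off trials at all amplitudes, including zero. Switch the beam rapidly between two spots, blanking during travel. On unilateral trials, place one spot off the brain so each column's dose stays constant. Verify suppression electrophysiologically.

For each condition, fit logit P(yes) = b0 + b1 × amplitude and compare with laser-off. Look for b0 and false alarms falling with left silencing, rising with right silencing, and returning to baseline with both. Labs have had mixed results, so establish this cancellation yourself. If it holds, report the bilateral drop in b1 as the sensory contribution. Unilateral fits can miss that drop.

Use the variability among your five mice to choose a sample size for a small effect, and reverse the ports in some animals to distinguish decision bias from licking bias.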